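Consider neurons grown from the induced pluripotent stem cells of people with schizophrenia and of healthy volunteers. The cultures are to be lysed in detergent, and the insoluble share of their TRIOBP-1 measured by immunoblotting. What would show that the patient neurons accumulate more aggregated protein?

A quick reading would equate a weaker pellet band with less aggregation, and could get the direction wrong. Write the signal as S = aA + bN, where A is aggregate, N is other sedimenting TRIOBP-1, including any bound to actin, and a and b are the fractions surviving the washes. Unless b is near zero, S can fall while A rises.

Mild and stringent pellets do disagree in some post mortem cortex, with patients lower in the former and more often positive in the latter. The cause is unsettled, and for cultured neurons this is a reason to check.

The equation sets two requirements. To make b small, wash with 1.6 M sucrose and Triton, then 1 M NaCl and DNase I, then 0.5% sarkosyl, and confirm that actin becomes undetectable. To show that a remains useful, process cells carrying a known aggregate and confirm that it survives from input to pellet. Compare the patient and control lines with a preparation that passes both tests, or by imaging if no adjustment achieves that.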